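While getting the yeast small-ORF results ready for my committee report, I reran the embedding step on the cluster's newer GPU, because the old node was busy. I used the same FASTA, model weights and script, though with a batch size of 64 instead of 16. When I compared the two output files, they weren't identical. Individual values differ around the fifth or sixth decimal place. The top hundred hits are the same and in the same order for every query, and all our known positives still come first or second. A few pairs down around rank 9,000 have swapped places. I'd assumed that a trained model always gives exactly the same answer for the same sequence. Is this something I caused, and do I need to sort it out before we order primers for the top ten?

You did nothing wrong, so go ahead and order the primers. The model is the same mathematical function each time, but computers round at every step, and a different GPU or batch size changes the order in which numbers are added. Differences in the fifth or sixth decimal place are normal for 32-bit arithmetic. The pairs around rank 9,000 swapped because they were effectively tied, while your top hundred and known positives show that the result is stable.

For the report, use one run throughout and note its GPU, batch size and software versions. If you compare runs again, check the ranks and use a numerical tolerance, such as numpy.allclose with atol set to 1e-4, since exact file comparisons will usually fail.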